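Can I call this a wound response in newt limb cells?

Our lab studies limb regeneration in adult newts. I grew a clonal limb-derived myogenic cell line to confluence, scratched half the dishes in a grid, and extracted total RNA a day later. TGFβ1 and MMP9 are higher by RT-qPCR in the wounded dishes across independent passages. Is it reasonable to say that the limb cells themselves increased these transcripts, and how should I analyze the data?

Most people would start with a ΔΔCt comparison of wounded and unwounded dishes, and that is the right choice here.

Attribution gets harder with pieces of adult newt blastema. Nucleated erythrocytes accumulate in their vessels and bring growth factor and metalloprotease transcripts with them, so enrichment can come from blood. Labs have had mixed results on that point, so test it yourself if you move to tissue. Your RNA came from a clonal line, with no circulation to deliver red cells, and there is no blood source to investigate.

Check that amplification efficiencies are close to 100%, that controls lacking reverse transcriptase are clean, and that scratching leaves your reference genes steady. Subtract the reference Ct from the target Ct for each dish. Then subtract the matched unwounded ΔCt from the wounded ΔCt, and calculate fold change as 2^(−ΔΔCt). Do your statistics on ΔCt values, paired by passage.

If the difference holds, you can report that these limb cells increase both transcripts after scratch wounding in culture.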